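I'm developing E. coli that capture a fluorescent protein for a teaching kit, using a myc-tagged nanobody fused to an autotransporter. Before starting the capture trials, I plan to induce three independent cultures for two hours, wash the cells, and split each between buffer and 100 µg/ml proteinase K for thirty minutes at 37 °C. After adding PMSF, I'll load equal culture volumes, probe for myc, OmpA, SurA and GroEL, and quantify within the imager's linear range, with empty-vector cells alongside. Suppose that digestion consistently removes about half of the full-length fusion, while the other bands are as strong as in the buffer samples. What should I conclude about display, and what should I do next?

Losing half of the full-length band would be good evidence of surface exposure, provided the protease stayed outside the cells, and your controls test that well. If it had crossed a damaged outer membrane, it should have clipped the periplasmic domain of OmpA and attacked SurA. If cells had burst or been lost during handling, GroEL and the other bands should have weakened too. Proteinase K can escape PMSF and keep working in sample buffer, but that would be unlikely to spare all three controls. Breakdown by the cells' own proteases is covered by the buffer incubation, and the empty vector establishes the band's identity.

The surviving half is more ambiguous. It could be waiting in the periplasm, aggregated in the cytoplasm, or already outside with its cleavage sites shielded by folding or lipopolysaccharide. The blot also averages over cells, so it cannot distinguish partial exposure on every cell from full exposure on some. Half is therefore best read as the fraction accessible under these conditions, and it may underestimate display. Locating the remainder would probably not change your next step, because the kit only needs enough working nanobody outside to give a visible signal.

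The remaining risk is that the exposed nanobody is misfolded, since a protease will readily remove a protein that cannot bind anything. More digestion experiments would not settle that, whereas capture tests it directly. A fluorescent protein is too large to cross an intact outer membrane, so the internal pool should contribute little.

I would conclude, with reasonable confidence, that a substantial share of the fusion is displayed on intact cells, with roughly half accessible to proteinase K. Go straight to the capture trials with the same two-hour induction, comparing the fluorescence retained after washing with that of your empty-vector cells.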